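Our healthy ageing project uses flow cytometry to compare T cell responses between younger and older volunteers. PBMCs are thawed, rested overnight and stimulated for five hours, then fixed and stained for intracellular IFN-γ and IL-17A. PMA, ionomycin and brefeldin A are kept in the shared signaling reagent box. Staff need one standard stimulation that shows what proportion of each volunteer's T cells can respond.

Most people would reach for PMA plus ionomycin, and that is the correct choice here. The habit misleads only when its requirements are carried over to a readout that does not share them, such as IκBα loss and phospho-p65 at 30 minutes. For those markers, 50 nM PMA alone activates essentially the entire T and B cell populations. This project measures cytokine protein after five hours, which also depends on calcium signaling, so use both reagents.

1. Count the rested cells and plate about one million per mL in complete medium. Consistent density makes volunteers easier to compare.
2. Add 50 ng/mL PMA and 1 µg/mL ionomycin. The first activates protein kinase C, while the second raises calcium and engages NFAT. Omitting ionomycin would undercount the cells able to make these cytokines.
3. Prepare a matching solvent well for every volunteer, because background staining varies between people.
4. Add 10 µg/mL brefeldin A to all wells after the first hour, so that newly made cytokine stays inside the cells.
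5. Continue at 37°C with 5% carbon dioxide until five hours have elapsed. Keep this interval constant, since it affects both accumulation and cell death.
6. Wash and apply a fixable viability dye, because dead cells bind antibodies nonspecifically. Stain CD3 and CD8 as well. PMA lowers surface CD4, so helper cells are often approximated as CD3-positive and CD8-negative.
7. Fix, permeabilize with a saponin-based buffer and stain the cytokines. Keep saponin in the washes, as its effect is reversible.
8. Gate live single T cells and report the percentage positive for each cytokine after subtracting background. Expect only a subset to make IFN-γ and a much smaller one to make IL-17A, because production depends on differentiation.

A large cytokine-negative population is normal in this assay. If IFN-γ is almost absent, check viability, both stimulants and the brefeldin A.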